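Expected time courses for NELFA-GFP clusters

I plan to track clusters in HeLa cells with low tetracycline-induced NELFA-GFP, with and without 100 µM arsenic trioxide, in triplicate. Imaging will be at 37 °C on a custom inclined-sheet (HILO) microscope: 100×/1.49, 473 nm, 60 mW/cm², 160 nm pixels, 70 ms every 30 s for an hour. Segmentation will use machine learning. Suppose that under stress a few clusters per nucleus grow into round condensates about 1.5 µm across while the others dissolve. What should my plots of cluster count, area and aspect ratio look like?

With arsenic, the count should fall to a few per nucleus, mean area should rise towards roughly 1.8 µm², and aspect ratio should settle near 1, at about 1.1–1.2. Untreated traces should stay roughly flat. The count falls as most clusters dissolve, while mean area rises because the survivors grow and the small ones drop out. Could inclined illumination and weak signal make round condensates look irregular? A 1.5 µm condensate spans about nine pixels, roughly six times your optical resolution, and concentrates GFP, so edge errors should barely shift its aspect ratio. Only the early, tiny clusters will give noisy shapes, and that scatter should narrow as condensates grow.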